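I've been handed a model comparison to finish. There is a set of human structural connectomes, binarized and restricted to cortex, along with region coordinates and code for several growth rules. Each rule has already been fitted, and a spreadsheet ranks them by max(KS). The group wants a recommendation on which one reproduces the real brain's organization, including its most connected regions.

What does that ranking actually tell me? It takes the worst cumulative-distribution gap among degree, clustering, betweenness and edge length, so it never checks which region has which value. I might expect wrong long edges to show up anyway. But with lengths preserved, wrong short edges cost more, through clustering, presumably because triangles break. Wrong long edges do more to change the hubs. The spreadsheet's winner could have its hubs in the wrong places.

I'll start by learning the score's scale here, since the evidence on magnitudes is narrow. I'll progressively exchange real edges for absent ones of about equal length, never moving one twice. I need three orders, shortest-first, longest-first and shuffled, with about 30 runs averaged for each. I'll record all four KS terms and nodal degree correlation.

Most of my effort goes into the next table. Every candidate gets a degree rank correlation and a recovery value, meaning shared edges over empirical edges, split at roughly 30 and 90 mm. I'll also list the proportion of its edges that are false per band. Pooled recovery would let plentiful short edges conceal near-total failure on long ones. Interhemispheric edges can be easier to recover, so I'll keep an eye on those.

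Then I need two controls, one using only distance and another using similarity between spatially smoothed random maps. A biological rule that merely ties them hasn't demonstrated a mechanism.

For a pass mark, I'll compare real people pairwise at our parcellation and density. A model must reach their range on both score and degree correlation.

Last, I'll bin possible edges into 10 mm windows and see whether each rule's most probable quarter exists more often than the bin's density predicts. If long edges sit at chance, I'll recommend a different rule, as picking again among the same samples is unlikely to help.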